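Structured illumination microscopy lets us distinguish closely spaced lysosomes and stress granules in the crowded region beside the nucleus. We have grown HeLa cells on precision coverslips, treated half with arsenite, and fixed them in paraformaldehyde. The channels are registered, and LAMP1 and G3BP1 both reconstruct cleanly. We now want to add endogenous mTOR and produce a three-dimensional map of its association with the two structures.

Begin with what makes a voxel bright. For antibody a in compartment c, the background-corrected signal is roughly S(a,c) = D(a,c) × M(c), where M is the mTOR concentration and D is the detection efficiency.

A map made with one antibody assumes that D is similar everywhere. After arsenite, however, 7C10 reveals lysosomal mTOR, whereas sc-1549-R reveals it in granules. Wherever D is near zero, S is near zero regardless of M. Finer resolution cannot recover an unlabeled protein, and knockdown, which lowers M, cannot expose it either.

It follows that each compartment needs an antibody that works there. Label one coverslip with 7C10 and LAMP1, and an identically handled one with sc-1549-R and G3BP1, since both mTOR antibodies are rabbit. Do this for treated and untreated cells.

For each antibody, compute E = mean signal within the marker volume / mean signal in nearby cytoplasm, and compare E across treatments. The unknown efficiencies do not cancel between antibodies, so fractions of total mTOR cannot be derived.

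Differences in D are inferred from qualitative staining, and epitope accessibility is an untested explanation. Use mTOR knockdown to check that neither signal is cross-reactivity.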